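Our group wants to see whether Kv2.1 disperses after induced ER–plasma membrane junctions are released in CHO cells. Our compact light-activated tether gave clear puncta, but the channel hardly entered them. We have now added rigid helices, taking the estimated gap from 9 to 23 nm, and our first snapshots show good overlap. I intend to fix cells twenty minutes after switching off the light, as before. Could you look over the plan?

Junctions built with longer rigid spacers last longer. They also assemble faster, spread into larger islands and level off further above baseline. At twenty minutes, clustered Kv2.1 could simply be sitting in junctions that have not yet dissolved. Keeping the same dimerizer does not preserve your timing, and expecting a longer tether to dilute its partners and release sooner gets the direction wrong.

Set the fixation time from live recordings. Give both constructs the same light and choose equally expressing cells, because overexpression mimics a longer spacer. Follow contact area in the plasma membrane partner's channel, using a non-activating wavelength, until it stops falling. Fit A(t) = P + (A_peak − P)exp(−kt) with a free plateau P. Calculate the half-time, ln2/k, and the fraction remaining, (P − A₀)/(A_peak − A₀), where A₀ is the resting area.

Fix once the plateau is reached, and score Kv2.1 inside and outside surviving junctions separately. If too many survive, try a gap near 15 nm and recheck channel entry, since you are trading access against reversibility.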